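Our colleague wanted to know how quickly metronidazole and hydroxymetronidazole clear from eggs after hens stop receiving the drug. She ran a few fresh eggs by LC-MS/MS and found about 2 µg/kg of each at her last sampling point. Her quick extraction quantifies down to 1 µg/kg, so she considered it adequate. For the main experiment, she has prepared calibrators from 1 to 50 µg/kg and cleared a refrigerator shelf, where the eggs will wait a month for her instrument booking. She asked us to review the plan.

Homogenise each egg on collection day, assay a portion, and freeze the remainder at −20 °C in single-use aliquots. Both compounds keep for a month that way. At 4 °C, expect to lose over half the metronidazole and about three quarters of the metabolite, which she could mistake for clearance by the hens.

If she must refrigerate, the method has to suit what will remain. Metronidazole becomes roughly 2 × 0.40 = 0.8 µg/kg, and hydroxymetronidazole 2 × 0.25 = 0.5 µg/kg. Both are below her limit. She would need a more sensitive preparation, such as solid-phase extraction with concentration, and validated matrix-matched calibration from comfortably below 0.5 µg/kg to above her highest starting level. Deuterated standards added at extraction cannot compensate for an earlier loss.

These factors rest on limited evidence and must not be used to correct results. She should reassay stored replicates against fresh standards while there is time to change methods, dividing by the initial result to find her own retained fraction. Every result should carry its storage time and temperature.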